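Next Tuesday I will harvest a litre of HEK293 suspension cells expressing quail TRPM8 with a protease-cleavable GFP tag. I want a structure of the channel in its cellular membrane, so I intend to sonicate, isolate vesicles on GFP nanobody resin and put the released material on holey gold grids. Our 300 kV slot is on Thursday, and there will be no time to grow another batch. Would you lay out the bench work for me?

Make one addition to your plan, which is a size exclusion run between elution and freezing. Affinity capture by itself leaves avian TRPM8 vesicles with poor signal-to-noise in the microscope. With the column, contrast is much better and the sample is better distributed, so it deserves a place in your only batch.

Before harvesting, equilibrate a Superose 6 Increase 10/300 in the buffer you will use for elution. Reserve the plunge freezer for the end of the purification, and keep the sample cold throughout.

Sonicate the cells, then clear and filter the suspension. Pass it through Q-Sepharose and take the flowthrough to your nanobody resin, with 0.5 mM fluorinated fos-choline 8 present during capture. Wash the resin and cleave the tag to release the vesicles.

Next, concentrate the eluate in a 100 kDa regenerated-cellulose device until 0.5 ml remains. Give it a 2 minute spin at 10,000g and 4 °C, and inject only the supernatant.

Start collecting early, because you want the void peak, which generally appears at 8.5–9 ml. Choosing this fraction is essential. In a detergent preparation you would discard it as aggregate, but intact vesicles are excluded from the resin and come out first.

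Transfer that pool to a 0.5 ml, 100 kDa concentrator and reduce it to roughly 30 µl. Carry it to the freezer on ice and make the grids immediately. Store the frozen grids until Thursday, and do not leave the liquid sample waiting for your slot.

I cannot tell you for certain why this works. The column may clear away protease, other proteins and small fragments. Alternatively, the spin, column and reconcentration may remove large material or alter vesicle concentration, giving thinner ice. The steps are the same under either explanation, so book the chromatography system now and take void-peak grids to Thursday's session.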